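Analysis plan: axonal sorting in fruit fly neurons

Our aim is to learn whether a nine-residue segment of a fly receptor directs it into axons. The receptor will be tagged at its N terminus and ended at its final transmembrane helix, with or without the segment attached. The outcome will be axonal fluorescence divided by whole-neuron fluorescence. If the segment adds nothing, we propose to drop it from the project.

Ending at the helix risks removing a flanking basic residue. For rhodopsin in wild-type mouse rods, that loss makes a working motif look inactive, so we will treat it as a possible confound in flies.

We will add two constructs that keep any native basic residue at that position, one with the segment and one without. The segment's effect will be the mean axonal fraction of the first minus that of the second. That difference, rather than the result from the flush cut, will decide whether the segment stays in the project.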